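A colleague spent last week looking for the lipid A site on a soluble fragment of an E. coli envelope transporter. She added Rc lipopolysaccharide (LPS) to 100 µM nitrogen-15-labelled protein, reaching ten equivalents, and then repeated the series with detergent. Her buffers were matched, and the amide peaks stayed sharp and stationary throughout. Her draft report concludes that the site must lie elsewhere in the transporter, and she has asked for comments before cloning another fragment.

The spectra are carefully recorded, but they do not exclude binding. Rc LPS is rough, and such material can be so poorly dispersed that the protein encounters little of it. Detergent does not reliably cure this.

Before cloning anything, she should retest this fragment with smooth LPS purified of protein, nucleic acid and capsular polysaccharide. Although her interest is lipid A, the long O-antigen helps keep it dispersed in water.

She should omit detergent, start near 0.1 mg/mL and aim for 0.8 mg/mL, going towards 2 mg/mL if the response is faint. At each point, she should divide peak heights by their LPS-free values before proceeding. Domain-wide fading, possible by 0.2–0.5 mg/mL, would suggest attachment to micelles and would identify only the binding domain.

If the peaks survive, she should calculate √(ΔδH² + (0.14ΔδN)²) and mark values above twice the standard deviation. That threshold may be just 0.02 ppm, and saturation is unlikely. A compact group of marked residues would support a site. Experience is confined to one transport system, so success is not assured, but her report should say "inconclusive" for now.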